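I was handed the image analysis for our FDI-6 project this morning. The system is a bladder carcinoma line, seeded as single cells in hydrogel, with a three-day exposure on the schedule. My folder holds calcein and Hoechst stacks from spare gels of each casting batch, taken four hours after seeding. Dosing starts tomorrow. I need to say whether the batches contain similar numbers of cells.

Can I trust a nuclear count? After days at a high dose, FDI-6 can leave many cells with fragmented or invisible nuclei, and then I would have to count calcein bodies and score their nuclei separately. But these gels have never met the drug, so that cause cannot be operating, and one nucleus per cell is a reasonable assumption.

I will segment the Hoechst nuclei in 3D, divide the count by imaged volume, and compare batches using gels as replicates. My usual glance at the outlines is enough of a check.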